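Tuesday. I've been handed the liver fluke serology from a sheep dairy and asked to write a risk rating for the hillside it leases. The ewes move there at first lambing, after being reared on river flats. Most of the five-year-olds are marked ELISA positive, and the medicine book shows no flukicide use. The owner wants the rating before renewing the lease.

First I need to find seronegative ewes and see whether they seroconvert while grazing only the hillside. Flukes can survive for years in untreated sheep, so the flats could explain even a positive majority. I'll bleed before turnout and at housing, then test faeces in winter. Meanwhile I'll plot numerical antibody values and egg counts against age. In cattle, modest, declining antibodies with few eggs tentatively suggest old infection, but that pattern may not transfer to sheep. My rating will rest on new infections.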